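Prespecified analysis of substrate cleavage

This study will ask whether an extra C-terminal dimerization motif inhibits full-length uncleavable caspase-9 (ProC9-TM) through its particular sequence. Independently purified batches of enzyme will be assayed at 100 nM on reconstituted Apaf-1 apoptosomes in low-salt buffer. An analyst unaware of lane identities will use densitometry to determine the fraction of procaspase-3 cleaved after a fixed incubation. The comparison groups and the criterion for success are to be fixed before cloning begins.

The primary contrast will be between the native tail and a scrambled tail of identical composition and linker, since scrambling preserves cleavage in this system. We exclude the F404D tail as a comparator because it abolishes ProC9-TM activity on apoptosomes, even though that mutation disrupts the enzyme's own interface. Using it would make specific inhibition appear nonspecific.

For each batch, both fusions will run alongside unfused enzyme under identical conditions. The success criterion will be met when the scramble matches the unfused reference and the native tail reduces cleavage below both.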